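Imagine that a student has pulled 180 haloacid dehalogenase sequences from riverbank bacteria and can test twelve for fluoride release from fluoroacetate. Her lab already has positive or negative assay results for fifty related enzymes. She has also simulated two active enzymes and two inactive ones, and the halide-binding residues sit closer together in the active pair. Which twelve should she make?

Each assay result comes from a whole protein, including distant residues, notably the C-terminal tail, that help determine specificity. Her pocket distances describe one small region. Four enzymes can line up by chance, but across this family neither simulated compactness nor clade reliably identifies defluorinators. She should align all the sequences end to end, one-hot encode the variable positions, and train a random forest on the fifty known outcomes. After checking it on withheld sequence clusters, she should make mostly diverse high scorers, plus a couple of lower ones. Support for such rankings remains thin, so her fluoride assays decide.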